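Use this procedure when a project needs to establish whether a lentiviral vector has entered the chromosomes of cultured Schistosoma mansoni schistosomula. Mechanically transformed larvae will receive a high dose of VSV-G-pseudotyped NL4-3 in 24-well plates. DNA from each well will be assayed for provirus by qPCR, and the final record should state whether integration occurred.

1. Do not score success by drug sensitivity. AZT, nevirapine and the integrase inhibitor 118-D-24 produce no detectable fall in this signal in intact larvae, although untreated larvae carry integrations. The reason is unknown.

2. Give control wells a matched dose of the DNase-treated stock, heated at 65°C for two hours. Their early and late cDNA should approach background at 24–48 hours. A persistent signal suggests carryover.

3. Preamplify from vector to host retrotransposons with two independent anchor sets, because heat sensitivity alone cannot show linkage to the genome. Divide vector qPCR copies by those in equally diluted, unamplified DNA. Active wells should clearly exceed heated wells.

4. Sequence junctions, keeping reads with the vector end and 30 or more uniquely mapped host bases at mapping quality 30. Deduplicate and merge sites within 250 bases to avoid overcounting.

5. List separately the junctions where host DNA immediately follows the long terminal repeat's final CA. Roughly one in ten should bear this integrase signature, while the others are ambiguous.

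6. Record integration when a heat-sensitive signal and CA junctions are both present.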